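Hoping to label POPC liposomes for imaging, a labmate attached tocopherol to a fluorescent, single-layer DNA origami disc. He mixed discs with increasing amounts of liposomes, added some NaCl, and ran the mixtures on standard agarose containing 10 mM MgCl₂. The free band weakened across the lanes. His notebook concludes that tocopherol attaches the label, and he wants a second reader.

His conclusion is premature, because magnesium itself can stick DNA to zwitterionic lipids. The added sodium spreads away after loading, allowing the gel's magnesium to act.

He should wash the discs into magnesium-free HEPES with 500 mM NaCl, make the liposomes in that solution, and rerun in ice water with no magnesium in either gel or tank. Concentrated sodium can keep origami folded. Experience elsewhere is uneven, and POPC needs its own check, so he should image the washed discs and require that tocopherol-free discs stay unshifted at the highest lipid dose.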